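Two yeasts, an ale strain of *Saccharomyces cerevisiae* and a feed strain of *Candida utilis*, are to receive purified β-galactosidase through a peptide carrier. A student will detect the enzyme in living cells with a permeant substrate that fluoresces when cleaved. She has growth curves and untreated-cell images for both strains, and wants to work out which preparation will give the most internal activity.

Any active enzyme the substrate reaches produces light, so

signal = background + surface activity + internal activity.

Untreated cells supply the background. A brief dip in 50 mM citrate, pH 4.0, followed immediately by PBS, suppresses the surface term. With substrate titrated to avoid saturated images, the interior signal above an enzyme-only control reflects carrier-dependent entry.

That remainder is proportional to the amount delivered multiplied by activity per molecule. Testing free enzyme in each buffer accounts for buffer effects on the second factor, leaving delivery to maximize.

Size suggests that a 465 kDa tetramer needs the wall removed. Yet with Xfect, the ratio of spheroplast to intact-cell activity is near one in both species, although the route through the wall is unknown. Switching from the standard PBS procedure to early-log cells in MES instead multiplies activity by two to three in *C. utilis*.

It follows that she should use Xfect on undigested cells, grown in YPD to below OD600 1 and resuspended in 10 mM MES, pH 6.0, without salt. Evidence across strains is thin, so she should check both buffers at early and mid-log phase in each yeast.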